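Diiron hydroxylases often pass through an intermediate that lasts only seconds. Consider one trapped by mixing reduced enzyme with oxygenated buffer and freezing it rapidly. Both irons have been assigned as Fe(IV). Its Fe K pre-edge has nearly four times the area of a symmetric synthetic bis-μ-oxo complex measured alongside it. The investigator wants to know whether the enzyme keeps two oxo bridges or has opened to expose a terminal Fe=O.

This area fits either structure. Short, uneven Fe–O bonds create intensity through 3d–4p mixing, whether they are bridging or terminal. Distortion alone can roughly quadruple a closed core's calculated area, matching open cores. Evidence for that factor is thin, so recalculate it for your ligands.

Decide by measuring the Fe–Fe distance with EXAFS and iron equivalence with Mössbauer spectroscopy. Similar irons about 3.2 Å or more apart support an open core. Distinctly different irons near 2.8–3.0 Å support a distorted closed core. Calculated areas replace neither measurement.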